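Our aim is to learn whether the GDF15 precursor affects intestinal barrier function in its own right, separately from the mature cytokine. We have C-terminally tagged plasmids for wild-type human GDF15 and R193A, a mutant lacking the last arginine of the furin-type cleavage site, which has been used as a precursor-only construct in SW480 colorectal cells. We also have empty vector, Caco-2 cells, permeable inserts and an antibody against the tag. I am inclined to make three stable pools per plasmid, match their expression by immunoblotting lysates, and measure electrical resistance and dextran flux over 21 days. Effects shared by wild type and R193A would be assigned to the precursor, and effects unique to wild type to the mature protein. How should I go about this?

Assigning shared effects to the precursor requires that R193A yields essentially no mature GDF15 in Caco-2 cells. The cleavage region contains several closely spaced arginines, so one substitution leaves basic residues that furin or related convertases may still recognise. Other proteases can also cut this exposed linker after secretion. Resistance in SW480 therefore need not transfer, especially as Caco-2 cells change their protease complement during three weeks of differentiation.

Lysate blots would probably miss such processing. Cleavage occurs late in the secretory pathway and the product leaves promptly, so both constructs could show mainly precursor inside cells while mature dimer accumulates in the medium between feeds. If the response saturates, even modest cleavage could make the mutant resemble wild type, and a mature-protein effect would be credited to the precursor. The C-terminal tag stays with the mature domain, so this is directly testable.

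Endogenous GDF15 is a smaller concern because empty vector accounts for its background contribution, although it could pair with mutant chains. Expression may also drift over 21 days, but three independent pools limit chance differences, and the planned lysate blots can reveal systematic ones. Neither issue undermines the comparison as directly as residual cleavage would.

I regard continued processing of R193A as a substantial risk, though its extent cannot be predicted, so test it before making all nine pools. Express the three plasmids in Caco-2 and run reducing anti-tag blots of concentrated medium alongside lysates, looking for precursor near 35–40 kDa and mature monomer near 13–15 kDa, plus the tag. If the mutant releases mature protein, replace it with a construct disrupting the whole basic cluster and test that likewise. Then run the barrier experiment, repeating the blot on apical and basolateral media early and at day 21. Shared effects support a precursor role only if the mutant's medium stays free of the mature band while wild type shows it clearly.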